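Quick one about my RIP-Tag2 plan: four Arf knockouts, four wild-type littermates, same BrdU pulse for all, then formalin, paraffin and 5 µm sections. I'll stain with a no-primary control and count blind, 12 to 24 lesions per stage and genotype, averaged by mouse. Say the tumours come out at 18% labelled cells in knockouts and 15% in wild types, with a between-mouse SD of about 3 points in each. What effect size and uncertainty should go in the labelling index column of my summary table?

Let's start with what we're comparing. The mouse is our unit, so we have four against four, and the lesions only sharpen each animal's mean. The difference is 3 percentage points, with a standard error of 3 × √(1/4 + 1/4), or about 2.1. With six degrees of freedom we multiply by 2.45, giving a margin of 5.2 points.

Now, does anything besides proliferation differ between the groups? Pulse, fixation and staining are shared, so those errors should largely cancel. They might not if knockouts had larger, poorly perfused tumours or a different proportion of stromal cells. But shifting 15% to 18% takes a relative bias of a fifth. These tumours are well vascularised and densely packed with tumour cells, and we're comparing within stage, so a bias that large is unlikely if we count viable tumour tissue consistently.

We might also worry that BrdU sees only S phase. The index roughly reflects the fraction of cells cycling multiplied by the share of the cycle spent in S, so a change in timing could mask a change in division rate. We have little reason to expect a large one, since T antigen already disables Rb and p53 in both genotypes. More to the point, our column reports labelling index, which is exactly what BrdU measures. This would limit a claim that the cell cycles are identical, but it leaves our number alone.

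So we enter knockout minus wild type as +3.0 percentage points (95% CI −2.2 to +8.2), alongside 18 ± 3% versus 15 ± 3% (mean ± SD, four mice each). If we want a test, t is 1.41 and p is about 0.21. We read that as no clear difference, with the data compatible with anything from a small decrease to a substantial increase.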